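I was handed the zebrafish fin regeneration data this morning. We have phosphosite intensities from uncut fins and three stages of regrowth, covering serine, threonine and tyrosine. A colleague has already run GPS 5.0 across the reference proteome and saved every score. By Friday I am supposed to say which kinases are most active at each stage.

Naming individual kinases requires substrate lists that differ. My instinct is to keep only top scores, but in human predictions that pushes GPS tyrosine kinases together, even distant relatives, while separating the serine/threonine ones. I cannot assume either direction in fish, so I need to measure both classes separately.

I'll keep known phosphosites and cut at false-positive rates of 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. At each setting I'll count kinases that share at least half their combined sites with another kinase. The lowest count wins, provided enough sites remain. Drawing those pairs as a network will show whether the clusters cross families.

If tightening raises overlap, I'll remove the sites assigned to the most kinases and recalculate. A drop would point to a common core. That core might reflect training on familiar sites, though this is unproven. I'll check whether sites listed in more databases attract more kinases at high stringency, bearing in mind that fish annotation is sparse.

Any kinases that stay inseparable will share a label on Friday.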